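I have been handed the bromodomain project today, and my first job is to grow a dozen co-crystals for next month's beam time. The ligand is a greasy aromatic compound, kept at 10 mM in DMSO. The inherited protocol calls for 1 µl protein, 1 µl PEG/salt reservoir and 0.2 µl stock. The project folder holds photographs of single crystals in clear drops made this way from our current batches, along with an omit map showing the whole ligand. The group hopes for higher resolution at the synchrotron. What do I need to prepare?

With a compound this greasy, my first question is whether it survives dilution. A clear tube tells me little, because DMSO ends up at only about 9% of the drop and loses most of its solvent power. A hydrophobic ligand can then come down heavily enough to stop crystals from growing. If I were seeing that, including in drops without protein, I would try a stock made with Cremophor EL, ethanol and PEG 400.

The folder settles the question, though. These very batches give clear drops and crystals, and the omit map shows that the ligand reaches its site. DMSO is delivering enough compound. A new vehicle would only disturb a condition that works.

So I will keep the existing stock and the inherited volumes, which give about 0.9 mM ligand at the start. I need fresh reservoir solution and enough replicate drops to let me choose the best dozen crystals. I will still calculate an omit map for each new dataset, since occupancy can vary between crystals.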